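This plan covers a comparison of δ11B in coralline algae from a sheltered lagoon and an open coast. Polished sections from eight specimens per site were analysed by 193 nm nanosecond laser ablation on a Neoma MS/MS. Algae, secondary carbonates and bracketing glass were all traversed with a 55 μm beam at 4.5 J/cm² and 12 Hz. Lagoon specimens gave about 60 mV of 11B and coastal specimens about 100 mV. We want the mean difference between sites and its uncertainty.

We will use conventional glass bracketing without further adjustment. Carbonate values on this type of system can be inflated when samples are ablated with a broader beam than the glass, as happens when someone opens the aperture for weaker specimens. Here every transect was 55 μm wide and shared the other laser settings, so neither site is exposed to that bias.

1. Each background-corrected 11B/10B ratio will be divided by the mean ratio of its bracketing glass runs, then placed on the δ11B scale using the accepted glass value.
2. Routine quality control will require secondary carbonates to fall within combined uncertainty of their accepted values, with offsets unrelated to signal or B/Ca.
3. Transects will be averaged within each specimen, making the specimen the unit of replication.
4. We will report the lagoon mean minus the coastal mean, with a 95% Welch confidence interval.

The weaker lagoon signal may give somewhat poorer precision, but both groups exceed the roughly 40 mV typically needed for precision better than 1‰. The existing measurements will be used as collected.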